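Offering a mouse both sugar water and plain water is supposed to gauge its appetite for reward. The score is sugar water's share of everything drunk. Yet an unfamiliar injection can boost plain-water drinking, probably through stress, and the animal appears to have lost interest in sugar. Any score can mislead like this when its denominator moves.

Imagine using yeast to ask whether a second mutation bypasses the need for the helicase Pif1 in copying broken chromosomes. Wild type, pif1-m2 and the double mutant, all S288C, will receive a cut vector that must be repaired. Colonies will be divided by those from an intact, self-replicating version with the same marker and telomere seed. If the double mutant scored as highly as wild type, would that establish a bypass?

The comparison trusts a benchmark to behave alike in every group, but a score rises just as readily when the benchmark falls as when performance improves. Intact-vector colonies take the place of total drinking, with the direction reversed. If the double mutant gives few of them, feeble repair could look normal, and the bypass would be imaginary.

There is specific reason for doubt. A circle carrying a telomere seed, a short stretch of chromosome-end repeats, can give no colonies in pif1-m2 despite needing no repair. The repeats are probably responsible, and the double mutant may share the problem. Before claiming a bypass, repeat the comparison three times using 100 ng of a seed-free centromeric plasmid with the same marker. Include wild type afresh, because a new control shifts its score too.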